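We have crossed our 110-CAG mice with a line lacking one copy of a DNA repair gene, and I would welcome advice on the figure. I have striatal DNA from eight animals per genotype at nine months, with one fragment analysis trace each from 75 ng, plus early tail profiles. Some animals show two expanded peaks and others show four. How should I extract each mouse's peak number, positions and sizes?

Go back to the DNA first, because the same mouse might give two peaks today and four tomorrow. Your input is around 10,000 genomes, yet expanded peaks can still vary between amplifications. Sparse amplification of long templates is one possible cause. Direct evidence is scant, so check it in your own assay.

1. Amplify a few representative samples about eight times each. Reinject one product several times to measure instrument noise separately.
2. Give all sixteen mice at least three to five independent PCRs, each with its own capillary run. Use (s/d)² reactions if that is larger, where s is the pilot standard deviation and d is your desired standard error.
3. Normalize by total area and fit Gaussians covering about 98% of each envelope, taking baseline width from the tails.
4. Match peaks within each mouse. Show their mean positions, heights and areas with standard deviations, and state how many reactions contained each.
5. Mark inconsistent peaks. If most are inconsistent, plot averaged distributions and compare expanded fractions between genotypes.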